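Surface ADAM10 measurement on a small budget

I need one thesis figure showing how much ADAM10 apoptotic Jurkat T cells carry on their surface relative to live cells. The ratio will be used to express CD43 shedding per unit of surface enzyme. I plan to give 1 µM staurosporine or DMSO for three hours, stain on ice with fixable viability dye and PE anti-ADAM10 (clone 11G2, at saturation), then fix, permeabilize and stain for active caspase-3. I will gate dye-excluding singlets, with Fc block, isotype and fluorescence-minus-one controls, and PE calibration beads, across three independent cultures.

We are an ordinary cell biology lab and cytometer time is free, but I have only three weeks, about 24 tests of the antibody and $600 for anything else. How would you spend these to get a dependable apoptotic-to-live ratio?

Staining on ice before permeabilization gets the main thing right. It limits internalization and keeps the antibody away from intracellular ADAM10, while the viability dye removes leaky cells. Formaldehyde should hold bound antibody in place through a normal saponin caspase stain, so I wouldn't expect much loss there. Your controls cover background, provided each population is compared with its own.

Apoptotic Jurkats also give up membrane as vesicles and larger bodies, and ADAM10 can leave with it. That is a real loss from the cell and belongs in your result. The trouble is that the larger bodies can exclude dye, contain active caspase-3 and pass a singlet gate. Counted as cells, they would pull the apoptotic signal down and inflate your shedding per unit of enzyme.

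The ADAM10 that stays may change too. Phosphatidylserine exposure can activate it, and altered shape or contacts with neighbouring proteins could change access to the 11G2 epitope. Saturation overcomes a modest drop in affinity, but cannot label a hidden site. The beads only count bound PE, so masking would look exactly like protein loss in all three cultures. I wouldn't say masking is likely, but nothing in your design excludes it, and it would go straight into your denominator.

I would keep your protocol with two additions. Add DAPI or another compatible DNA stain after permeabilization, and use it with scatter to exclude small, DNA-poor fragments while retaining shrunken cells. Then spend most of the $600 on a flow-compatible antibody against a different extracellular region of ADAM10, used at saturation in parallel tubes. A different clone name alone does not guarantee a different epitope.

Use about six 11G2 tests in week one to settle the gates, and twelve in week two for duplicate treated and DMSO tubes from three cultures, leaving six for a repeat. For each culture, divide background-subtracted PE per caspase-positive treated cell by that per caspase-negative DMSO cell. If both antibodies give similar ratios, I would be fairly confident in reporting it as relative surface ADAM10 at three hours. If they disagree, report antibody binding and leave CD43 shedding unnormalized.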